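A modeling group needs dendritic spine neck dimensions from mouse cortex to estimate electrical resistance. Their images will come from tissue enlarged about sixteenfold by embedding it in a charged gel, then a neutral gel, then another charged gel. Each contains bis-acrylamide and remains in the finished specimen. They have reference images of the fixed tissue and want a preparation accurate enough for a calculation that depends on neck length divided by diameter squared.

A bis-acrylamide gel remains reactive after it sets, because some cross-linker molecules join through only one of their two vinyl groups. Chains growing during the next casting can incorporate the spare group, tying the two networks together.

Now write total expansion as E = R × S, where R is the expansion retained when the last gel sets and S is its subsequent swelling. Ties should hinder chain rearrangement, lowering S or making it vary locally. Dividing by an average E cannot repair local variation, and a diameter underestimated by 10% inflates resistance by nearly a quarter.

The spare groups are attached, so washing is useless. They react with radicals, so the remedy is to supply radicals while no monomer is present. After expanding the first gel, and again after casting the neutral one, agitate gently in aqueous 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. Residual initiator could set the next solution early, so follow with 30 minutes in water at 37 °C and 30 at room temperature.

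This argument does not predict the size of the benefit. Measure it by registering adjacent treated and untreated slices to their reference images.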